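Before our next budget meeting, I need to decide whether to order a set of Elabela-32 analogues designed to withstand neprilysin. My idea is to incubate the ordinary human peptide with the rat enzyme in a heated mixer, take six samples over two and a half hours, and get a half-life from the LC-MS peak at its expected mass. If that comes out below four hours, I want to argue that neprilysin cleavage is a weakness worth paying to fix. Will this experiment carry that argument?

As drafted, it won't. The purchase depends on bonds being cut, and I would only be measuring disappearance from one mass window. Elabela-32 oxidizes when shaken warm with rat neprilysin, and close to half can be in that form by two hours with no detectable cleavage. That alone could put my apparent half-life under four hours, and I would be buying protection against a cut I had never seen.

I'll start with full scans from m/z 300 to 1200 on the reaction at zero, at two hours and at my last time point. I need to find any fragments, plus full-length ions displaced by 16/z for each oxygen at charge z. Hydrolysis inside the disulfide loop would add 18 Da while leaving the pieces tied together, so I'll reduce the sample if I can't tell which shift I have.

The change that matters most is to acquire both oxidized and unmodified full-length peptide in all six samples. I'll spike in an internal standard, add the areas of the full-length forms, divide by the standard's area, and express each result relative to time zero. That is the uncleaved fraction, and it is the number the budget decision needs.

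Adding areas assumes roughly equal signal per mole. If the total wanders as oxidation builds and there are no fragments, my first move will be to try calibration with an oxidized standard.

Could I just subtract a tube without enzyme? The driver of the oxidation is unsettled, so I would first have to run both tubes together, scan them promptly and see equal increases. Measuring within the reaction spares me that dependence.

I'll request the analogues only if the summed signal falls fast enough to meet my cutoff and fragments grow alongside. If it holds level, the money goes elsewhere.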